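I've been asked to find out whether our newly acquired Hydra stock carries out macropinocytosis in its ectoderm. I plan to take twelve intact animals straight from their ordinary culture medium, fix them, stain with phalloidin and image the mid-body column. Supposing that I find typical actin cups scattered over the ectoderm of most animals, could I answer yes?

I'd be reading a function from the structure that begins it. That can flatter a system, because a beginning can look normal even when something prevents completion. Here the known warning is gadolinium: at 50 µM it markedly increases cups in intact Hydra, with no detectable increase in dextran-filled vesicles, for reasons still unsettled. Cup counts would then suggest a gain in uptake that the cargo doesn't show.

But that mismatch concerns a change produced by a drug. My animals will come directly from normal medium, and cups in untreated Hydra tissue are known to engulf dextran. I'm also asking only whether the process occurs.

So phalloidin will do. I'll fix and stain as planned, record cups per cell, and report typical cups as good evidence that this stock's ectoderm carries out macropinocytosis.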